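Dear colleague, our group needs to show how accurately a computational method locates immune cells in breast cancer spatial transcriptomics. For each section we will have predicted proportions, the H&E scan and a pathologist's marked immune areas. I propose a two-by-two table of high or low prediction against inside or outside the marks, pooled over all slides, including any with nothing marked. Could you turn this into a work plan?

That table would charge your method with an error whenever it found an infiltrate the pathologist had not marked. Breast cancer annotations can omit entire infiltrates, and slides with nothing marked can still hold them, so the method would look less specific than it is.

Use the marked areas as positives, and schedule a second reading before filling in the false positive cell. For each slide, flag unmarked spots predicted above the 75th percentile plus 1.5 times the interquartile range. Add an equal number of randomly drawn other spots to show the background, and marked spots, where present, to show accepted infiltration.

Prepare a 100 × 100 micron H&E image of each and shuffle them. Another pathologist should rate infiltration low, middle or high, coded 1–3, with no access to the groups, predictions or original marks. Test whether flagged spots rate above random ones with a one-sided Wilcoxon rank-sum test, and compare them with the marked spots as well.

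Then build your table, reporting confirmed infiltrates on their own line and keeping unsupported calls as false positives.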